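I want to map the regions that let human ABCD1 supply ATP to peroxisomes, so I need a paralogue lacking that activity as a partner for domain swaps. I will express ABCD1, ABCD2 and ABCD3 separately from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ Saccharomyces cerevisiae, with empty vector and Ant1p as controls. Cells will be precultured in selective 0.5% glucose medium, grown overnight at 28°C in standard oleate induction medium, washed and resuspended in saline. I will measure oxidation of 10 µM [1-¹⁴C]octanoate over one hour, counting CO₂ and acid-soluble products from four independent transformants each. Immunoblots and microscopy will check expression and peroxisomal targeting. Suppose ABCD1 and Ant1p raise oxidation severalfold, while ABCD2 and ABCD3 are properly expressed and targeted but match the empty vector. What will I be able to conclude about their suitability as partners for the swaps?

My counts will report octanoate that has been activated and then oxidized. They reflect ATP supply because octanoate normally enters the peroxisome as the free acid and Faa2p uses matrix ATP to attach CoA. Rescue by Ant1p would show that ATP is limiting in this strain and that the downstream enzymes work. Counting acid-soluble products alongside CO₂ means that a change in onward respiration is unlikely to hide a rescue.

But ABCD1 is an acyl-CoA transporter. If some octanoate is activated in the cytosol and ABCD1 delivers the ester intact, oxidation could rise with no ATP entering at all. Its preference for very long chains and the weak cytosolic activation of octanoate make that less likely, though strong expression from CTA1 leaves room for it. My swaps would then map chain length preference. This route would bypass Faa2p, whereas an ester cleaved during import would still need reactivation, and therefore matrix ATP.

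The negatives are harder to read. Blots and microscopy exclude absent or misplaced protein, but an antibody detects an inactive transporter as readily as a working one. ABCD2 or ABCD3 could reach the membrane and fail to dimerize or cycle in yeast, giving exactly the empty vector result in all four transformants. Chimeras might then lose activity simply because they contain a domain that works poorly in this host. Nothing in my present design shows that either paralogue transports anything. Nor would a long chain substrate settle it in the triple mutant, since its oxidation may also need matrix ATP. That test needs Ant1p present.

But suppose both do work. What would they be carrying after a night in oleate? The cells turn it into oleoyl-CoA, which suits ABCD2 and ABCD3 better than ABCD1, with its preference for longer chains. If ATP uses the same transporter, that substrate could crowd it out in precisely my two negatives. Washing would leave internal lipid behind, and neither positive control would expose the problem. My swaps might then map fatty acid preference between proteins that all supply ATP.

I could not yet call either paralogue a suitable partner. I will repeat the comparison after overnight growth on ethanol, with no oleate or Tween 80, which is itself an oleate ester. CTA1 is derepressed on ethanol, and Ant1p and empty vector grown alongside will show whether the assay still has a usable range. Any paralogue that now raises oxidation is ruled out as my inactive partner, provided the rescue needs Faa2p, as that of ABCD1 also must. Only one that stays negative will merit the fatty acid transport test with Ant1p present.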